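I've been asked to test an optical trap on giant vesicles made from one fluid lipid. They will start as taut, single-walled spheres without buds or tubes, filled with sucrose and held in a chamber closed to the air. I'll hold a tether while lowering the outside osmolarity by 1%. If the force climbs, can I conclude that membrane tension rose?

Evaporation could easily swamp so small a dilution, but the closed chamber takes care of that.

I am counting on enlargement to tighten a surface, which can fail when there is spare material to let out. Neutrophil-like cells can almost double their volume without a detectable change in tether force, probably by opening their folds. Reports conflict, so with those cells I would have to check before treating swelling as evidence of tension.

That escape needs a store of membrane, though, and my vesicles start as taut spheres with nothing tucked away. A sphere already encloses the greatest volume that its area allows. Any water entering must stretch the bilayer, and with one lipid and no cortex, neither composition nor cortical attachment offers another explanation.

So yes, a higher force would mean higher tension. I'll run the dilution as planned and convert the readings with T = F²/(8π²κ), using the lipid's bending rigidity for κ.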